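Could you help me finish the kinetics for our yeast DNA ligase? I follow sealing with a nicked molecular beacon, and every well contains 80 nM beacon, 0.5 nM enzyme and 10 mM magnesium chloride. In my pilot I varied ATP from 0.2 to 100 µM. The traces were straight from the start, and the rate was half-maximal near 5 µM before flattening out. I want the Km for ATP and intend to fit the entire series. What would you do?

I would fit the entire series, as you propose. Beacon assays can mislead when the beacon itself is raised to several hundred nanomolar, where its response may lag and produce a false fall in rate. Your titration changes only ATP. The beacon stays at 80 nM and responds promptly, so there is no reason to shorten the range or add a gel control.

Run about ten ATP concentrations across your present range in triplicate, with several on each side of 5 µM. Include wells without ATP, since ligase purified in its adenylated form can seal a little DNA unaided. Your magnesium is in ample excess throughout.

Take slopes while only a small fraction of the DNA has been consumed. Convert them to rates using the sealed beacon's calibration slope minus that of the nicked beacon. Then fit v = Vmax[ATP]/(Km + [ATP]), keeping the high points because they establish the plateau. Check the residuals, and report the result with its confidence interval as the apparent Km for ATP at 80 nM DNA.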